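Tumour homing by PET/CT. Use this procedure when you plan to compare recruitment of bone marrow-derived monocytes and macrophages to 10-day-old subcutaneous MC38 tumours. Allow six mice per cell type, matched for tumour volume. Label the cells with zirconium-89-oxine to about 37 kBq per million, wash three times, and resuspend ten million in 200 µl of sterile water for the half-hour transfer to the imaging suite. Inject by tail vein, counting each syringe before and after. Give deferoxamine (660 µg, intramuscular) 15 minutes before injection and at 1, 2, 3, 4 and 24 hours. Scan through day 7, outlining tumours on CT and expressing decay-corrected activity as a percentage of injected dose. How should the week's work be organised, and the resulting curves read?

The resuspension step must be corrected before any work is scheduled. Sterile water provides no osmotic support, so monocytes and macrophages will swell and rupture within minutes. After half an hour, the syringe will contain mostly debris and labelled protein, with few viable cells. Syringe counts will look normal because the zirconium is still there.

PET follows the isotope whether or not a living cell surrounds it. With healthy cells, modest label loss is manageable because deferoxamine binds free zirconium and promotes urinary excretion, limiting bone uptake. It cannot rescue a lysed dose or efficiently clear zirconium bound to debris. As written, the procedure would give mainly liver and spleen signal, some lung trapping of clumps, and activity in the kidneys and bladder. Tumours might collect a little labelled material through leaky vessels and local phagocytes, but any difference between groups would not measure recruitment.

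Resuspend instead in 200 µl of sterile phosphate-buffered saline, keep the transfer short, and mix gently before injecting slowly. Check an aliquot after transfer, aiming for roughly 90% viability and confirming that nearly all the activity pellets with the cells.

On day 0, inject the volume-matched groups in alternating order, give deferoxamine as scheduled, and scan at about two hours. Repeat on days 1, 2, 3, 5 and 7, then count excised tumours and organs. Calculate each mouse's tumour uptake from its net injected activity, both in total and per millilitre of tumour, since the tumours will grow.

With viable cells, expect early lung activity to shift to liver and spleen while tumour activity rises over the first day or two. A consistently higher tumour curve then supports greater recruitment. Curves from cells carried in water cannot be read as homing, and those injections must be repeated in isotonic buffer.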